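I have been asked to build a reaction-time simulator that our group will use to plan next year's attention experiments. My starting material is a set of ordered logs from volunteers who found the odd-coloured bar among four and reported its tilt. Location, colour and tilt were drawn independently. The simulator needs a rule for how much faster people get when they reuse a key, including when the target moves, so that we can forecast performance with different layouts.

The natural first move is to split trials by whether the previous key and location repeated. But if that showed no benefit after a move, I might hard-code zero transfer, although older responses can help at other locations. Every layout forecast would inherit that mistake.

I'll therefore code eight lags before exclusions, with R_k = +0.5 for matching responses and −0.5 otherwise. One mixed regression will include response match, location history, their interaction and colour match at every lag. I'll test the different-location benefit at lag one, its average over lags two to five, chosen now, and their difference. Zero transfer is defensible only if both intervals exclude a meaningful benefit.

For the simulator, I'll replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where λ is retention and d_k is target separation. I'll fit each volunteer by maximum likelihood and compare AIC for g = 1 everywhere, g = 1 only at zero separation, and g = exp(−d/σ).

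Delayed transfer has thin support, so I'll check held-out predictions and observed lag profiles before trusting any rule.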